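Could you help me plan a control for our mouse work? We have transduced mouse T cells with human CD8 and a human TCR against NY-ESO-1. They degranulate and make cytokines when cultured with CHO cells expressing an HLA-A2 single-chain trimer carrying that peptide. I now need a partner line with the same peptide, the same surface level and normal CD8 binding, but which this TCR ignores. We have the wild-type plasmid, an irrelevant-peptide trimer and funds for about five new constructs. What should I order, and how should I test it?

Build your panel around V152E, a valine-to-glutamate change in the α2 helix. The familiar hotspot mutation K66A is a poorer bet. Hotspots mapped with other peptides transfer unreliably, and T cells are sensitive enough to respond to a partly damaged ligand. K66A can also reduce surface expression even though the peptide is tethered, leaving you with a control that is both active and mismatched in density.

1. Order V152E, counting from the first residue of the mature heavy chain. Add two or three other helix substitutions as backups. Put each in the NY-ESO-1 trimer, since an irrelevant-peptide trimer has no recognition to lose.
2. Transiently transfect CHO cells and stain for HLA-A2. Include wild-type and untransfected cells.
3. Coculture with your T cells for about three hours, then measure CD107a, IFN-γ and TNF. Keep a mutant only if all three fall to the untransfected background.
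4. Sort stable clones with high HLA-A2 levels matched to wild type, and repeat the assay. If you check peptide display with a TCR-like antibody, stain the irrelevant-peptide trimer too, because these antibodies can cross-react at high density.
5. Use your last construct to test CD8 function. Put the chosen mutation in the irrelevant-peptide trimer and coexpress it with a little wild-type agonist. The response should exceed that to the same amount of agonist alone.

Do not fall back on D227K/T228A. It removes the CD8 binding you need, and its apparent silence can be reversed by nonstimulatory HLA-A2 on the same cell.

Support for V152E extends to only two specificities in CHO cells, so your own coculture must decide. That support rests on activation rather than binding measurements, and the substitution may shift the peptide's conformation. Keep agonist off your final control line, since V152E complexes can still enhance responses to it.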